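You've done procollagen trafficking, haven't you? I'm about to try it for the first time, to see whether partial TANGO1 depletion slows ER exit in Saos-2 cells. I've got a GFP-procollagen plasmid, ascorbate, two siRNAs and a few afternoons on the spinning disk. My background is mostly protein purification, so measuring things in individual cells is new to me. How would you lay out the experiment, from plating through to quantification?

I haven't done bench work myself, but I'd use a synchronised release and measure Golgi arrival in fixed cells first, which gives many cells per afternoon.

Reverse transfect each siRNA separately, plus a non-targeting control, at 10 to 20 nM. Replate onto coverslips the next day, transfect the plasmid at 48 hours and assay at 72. Keep ascorbate out of the medium, remembering that alpha-MEM often contains it. Blot parallel wells for TANGO1.

Hold cells at 40°C for 3 hours, then shift to 32°C with fresh ascorbate at 50 µg/ml and cycloheximide at 100 µg/ml. Fix in 4% formaldehyde at 0, 15, 30 and 60 minutes, and stain for GM130. Pilot this in control cells to find when arrival is half maximal, where slowing should show best.

Take z-stacks of 30 to 50 cells per condition and time point, with identical settings and no saturation. On background-subtracted sum projections, divide GFP within the GM130 mask by whole-cell GFP. Score blind and keep healthy bright cells, since the remaining TANGO1 may cope until cargo load is high. At the half-maximal time, compare low, medium and high expressers separately, using the same preset GFP boundaries across conditions and at least 50 cells per class. Load dependence is uncertain for TANGO1, and high expressers often retain procollagen regardless, so check that bright control cells still export it.

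Run three independent experiments and compare their medians, since cells are like repeat readings of one protein prep. Look for a delay with both siRNAs. If the GFP construct barely moves, stain endogenous collagen I, which Saos-2 cells make, and keep live imaging for confirming kinetics.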